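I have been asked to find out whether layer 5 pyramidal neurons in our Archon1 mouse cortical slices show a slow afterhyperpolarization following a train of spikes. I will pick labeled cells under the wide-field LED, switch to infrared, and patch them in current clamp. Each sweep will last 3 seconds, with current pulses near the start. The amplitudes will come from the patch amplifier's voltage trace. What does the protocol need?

A small, slow signal in an Archon1 slice makes me think about fading. On some lamp- or LED-lit wide-field equipment, the fluorescence from these slices drops by 4–5% over a sweep this long, which is more than a typical population response. If I were reading voltage from brightness, I would have to record a matching sweep without stimulation, subtract it, and check how much error was left.

But my numbers come from the amplifier. Fluorescence only tells me which cell to approach, and it enters no calculation afterward. A cell could look noticeably dimmer by the time I seal onto it without that changing how I measure millivolts. An unstimulated optical sweep would correct nothing here.

So this is an ordinary current-clamp job. I will balance the bridge, keep an eye on access resistance and resting potential, and use the same spike count and starting voltage across cells. I will average the repeats and measure the afterhyperpolarization against the voltage just before the pulses, as I normally do.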